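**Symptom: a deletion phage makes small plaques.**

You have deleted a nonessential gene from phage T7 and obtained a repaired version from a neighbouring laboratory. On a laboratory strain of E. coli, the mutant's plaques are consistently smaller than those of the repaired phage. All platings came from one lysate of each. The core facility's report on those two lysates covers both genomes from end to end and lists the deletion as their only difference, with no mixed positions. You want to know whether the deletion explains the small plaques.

**Likely cause:** The deletion is responsible.

**What could mislead you:** A mutant and its repaired partner can both be correct at the target yet differ in many other genes. Picking a plaque fixes whatever variants it contains, passage adds others, and donated tubes can be mislabelled. This matters when only the edited locus has been checked, or when stocks have been propagated extensively since sequencing. In those cases, sequence both working stocks in full before assigning a cause.

**Why it does not apply:** The facility has already compared the complete genomes of the very lysates you plated, and only the deletion separates them. More sequencing would add nothing.

**Action:**

1. Measure plaque diameters on plates with the same host culture, agar and incubation time.
2. Calculate the difference in mean diameter for each independent experiment, and report the average with its confidence interval.
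3. Attribute the reduction to the deletion, citing the facility's report.
4. Before naming the gene itself as the cause, check whether the deleted stretch affects an overlapping gene or a neighbour's expression.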